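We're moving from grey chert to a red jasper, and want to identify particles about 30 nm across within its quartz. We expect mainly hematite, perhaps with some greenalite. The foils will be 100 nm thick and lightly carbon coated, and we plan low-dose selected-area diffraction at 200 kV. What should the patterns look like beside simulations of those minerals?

Your simulations describe isolated crystals, whereas your particles are wrapped in a second lattice. Any such wrapping contributes its own reflections and can diffract the particle's beams a second time. Expect strong quartz spots, weak mineral spots, and extras displaced from the mineral spots by quartz reciprocal lattice vectors. Those extras survive subtraction and could make you reject a correct match.

For greenalite and siderite in chert, the answer is to spend more dose, because at 200–300 kV the quartz loses its order first. Why it does is unknown, so I can only suspect that hematite will outlast it as well.

Test one unimportant particle. Take a pattern, illuminate everything in the selected area at imaging intensity, and repeat the pattern periodically without tilting. If the approach works, quartz should fade to a halo near 4 Å, taking the extras with it, while the particle's spots stay put and no new ones appear. Index that pattern. If both fade together, use low-dose nanobeam diffraction on particles spanning a thinner foil. For any greenalite, erase the quartz reflections and look edge-on for 7.2 Å layers plus the roughly 23 Å superlattice.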